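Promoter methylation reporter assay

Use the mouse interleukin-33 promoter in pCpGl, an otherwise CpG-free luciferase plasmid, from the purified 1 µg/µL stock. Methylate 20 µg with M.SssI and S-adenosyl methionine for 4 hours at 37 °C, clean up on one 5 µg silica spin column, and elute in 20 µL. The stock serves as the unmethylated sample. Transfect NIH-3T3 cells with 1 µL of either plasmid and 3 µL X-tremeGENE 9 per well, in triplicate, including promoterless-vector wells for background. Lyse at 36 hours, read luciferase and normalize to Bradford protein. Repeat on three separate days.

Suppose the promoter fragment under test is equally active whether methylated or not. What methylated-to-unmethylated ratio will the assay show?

If this assay reported repression that wasn't there, I'd look for something that only the methylated plasmid went through. Methylation itself might alter uptake or persistence, but a few methyl groups on a short insert barely change the DNA's charge or packaging, so I wouldn't expect a large effect.

The cleanup worries me much more. I'm loading 20 µg onto a column rated for 5 µg, so most of the DNA will flow through. Eluting in 20 µL matches the stock only if recovery is complete. I'd actually get roughly 0.25 µg/µL, perhaps somewhat more if the rating is conservative. Dosing by volume then delivers about 250 ng of methylated plasmid against 1 µg of unmethylated. Promoterless wells only measure background, Bradford only corrects for cell material, and each repeat reproduces the same shortfall.

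I therefore expect a ratio of roughly 0.25 instead of 1, falsely suggesting about fourfold silencing. The exact value could move because the reagent-to-DNA ratio also rises from 3:1 to about 12:1, and expression needn't be linear with dose. I'd split the reaction across at least four columns, process a mock-methylated sample identically, measure both eluates and transfect equal masses. The ratio should then be near 1.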